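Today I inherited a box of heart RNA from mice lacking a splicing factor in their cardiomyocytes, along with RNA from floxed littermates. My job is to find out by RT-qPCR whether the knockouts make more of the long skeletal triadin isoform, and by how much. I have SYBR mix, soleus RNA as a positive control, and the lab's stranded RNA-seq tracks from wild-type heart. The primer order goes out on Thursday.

Ordinarily I would choose a junction among the final exons, but in heart those exons are not exclusive to the long mRNA. The internal promoter that makes Trdn-as works in both directions, and its sense product splices from an unannotated exon into the rest of Trdn. I would be counting that RNA too, inflating the littermate baseline and probably shrinking the knockout effect. Even sequencing the amplicon would reveal nothing wrong.

So the decision that matters is to put my forward primer before that promoter. First I'll mark the cardiac terminal exon on our tracks and look for sense coverage restarting beside the Trdn-as start. Every host exon after that point counts as shared. Then I'll design a splice-dependent product from the last common sequence, roughly exon 8, into skeletal exons 9–10, omitting the cardiac-only end.

I'll order a distal pair purely for comparison. For each pair, Q = E^(soleus Cq − heart Cq), with E the per-cycle amplification factor. If distal Q is far higher, I'll look for the internal start by 5′ RACE. Genotype comparisons will use the upstream pair, normalised to reference genes. Naming TRISK95 specifically will take long-range PCR or protein evidence.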